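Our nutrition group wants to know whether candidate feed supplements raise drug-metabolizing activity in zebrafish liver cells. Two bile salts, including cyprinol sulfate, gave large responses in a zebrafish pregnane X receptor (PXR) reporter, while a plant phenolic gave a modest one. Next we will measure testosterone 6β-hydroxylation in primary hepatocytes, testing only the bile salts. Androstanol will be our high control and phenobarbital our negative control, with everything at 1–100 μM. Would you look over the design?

Your favoured candidates and your high control are all bile salts or steroids, which liver cells are equipped to process. Such compounds can excel in a reporter and still induce weakly in hepatocytes, possibly through faster clearance. Expect little from cyprinol sulfate. Meanwhile, your negative control is an inducer. Although fish have no constitutive androstane receptor, millimolar phenobarbital can produce around twice the activity that androstanol does.

First, restore the phenolic, and let the reporter determine only each compound's dose range. Use vehicle as the negative control.

Second, centre androstanol near 20 μM and extend phenobarbital to 3 mM. Its midpoint is close to 1 mM, far beyond your present top dose. Check viability throughout, especially with bile salts.

Third, treat for 48 hours and quantify 6β-hydroxytestosterone by itself, since the 15α, 16α and 16β products are unlikely to rise.

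Fourth, fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with C as concentration, EC50 as the half-maximal concentration and n as the slope. Report potency and maximum separately, and rank the size of induction from the hepatocyte fits.

Fifth, assay ethoxyresorufin O-deethylase in parallel. If it rises with the same EC50 as 6β-hydroxylation, the aryl hydrocarbon receptor is implicated, and that route can give greater induction than either reference compound. If it stays flat while induction tracks the reporter's active concentrations, PXR is more likely.

Sixth, add flurbiprofen 4-hydroxylation as a second readout. Phenobarbital should stand out there, and your supplements may change order.

Finally, wherever a strong reporter hit induces poorly, measure the parent compound in the medium over time or renew the dose. This matters because clearance is still only a hypothesis.

These expectations have a narrow evidence base, and matching potencies does not prove a pathway. You will also need feeding experiments before making claims about whole fish.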